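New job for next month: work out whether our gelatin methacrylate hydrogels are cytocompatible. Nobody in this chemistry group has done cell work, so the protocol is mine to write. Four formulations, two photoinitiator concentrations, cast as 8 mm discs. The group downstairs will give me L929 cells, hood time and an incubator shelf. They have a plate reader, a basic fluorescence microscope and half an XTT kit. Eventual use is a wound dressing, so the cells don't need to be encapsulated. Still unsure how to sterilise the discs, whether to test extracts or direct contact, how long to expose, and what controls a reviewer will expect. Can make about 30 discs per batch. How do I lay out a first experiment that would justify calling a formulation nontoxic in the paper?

I'd run an extract test following ISO 10993-5, then confirm the best formulations by direct contact. Eight conditions with three discs each uses 24 discs, so repeat with three independent batches.

Filter the warm precursor at 0.22 µm and cast aseptically. If it won't filter, use 70% ethanol and sterile PBS rinses, but report that this can remove toxic leachables. Avoid germicidal UV, which alters crosslinking.

Extract for 24 hours at 37 °C in complete medium at 3 cm²/mL, allowing extra for swelling, measured on spare discs. Meanwhile, seed 10,000 L929 cells per well in 96-well plates. Next day, apply 100 µL of 100, 50, 25 and 12.5% extract in triplicate. After 24 hours, photograph the cells, replace the medium, add XTT and read at 450 nm two to four hours later. Check your XTT supply, since you'll need about six plates.

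Include identically incubated medium, cell-free blanks, high-density polyethylene as the negative control and ZDEC polyurethane or dilute SDS as the positive.

A formulation passes if undiluted extract gives at least 70% of control viability. Then place discs on monolayers for 24 hours and stain with calcein AM and propidium iodide, including an inert disc to control for crushing. Describe passing gels as "non-cytotoxic under these conditions", and practise seeding one plate first.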